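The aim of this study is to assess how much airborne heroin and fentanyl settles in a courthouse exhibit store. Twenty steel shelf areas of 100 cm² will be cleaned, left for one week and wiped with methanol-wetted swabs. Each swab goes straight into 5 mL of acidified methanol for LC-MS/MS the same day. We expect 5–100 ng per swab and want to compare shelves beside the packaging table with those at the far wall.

Nanogram amounts of these opioids are lost when air is pumped through untreated filters, which is why air sampling calls for silanized glass fibre. These samples are swabs placed directly in solvent. No air is drawn through the collection medium, so that loss has no opportunity to occur, and routine wipe analysis will be used.

Each area will be wiped horizontally and then vertically inside a clean template. Field blanks will accompany both locations, and spiked steel coupons will establish wiping recovery. Vials will be shaken for 10 minutes, deuterated internal standards will be added to an aliquot, and extracts will be held at 4 °C until injection against a fresh calibration curve.

Surface loading in ng/cm² will be calculated as extract concentration in ng/mL × 5 mL ÷ 100 cm². Recovery will be reported alongside the results, and values below the quantitation limit will be flagged. The two locations will be compared by their geometric means, with confidence intervals. The findings will describe recoverable residue after one week.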